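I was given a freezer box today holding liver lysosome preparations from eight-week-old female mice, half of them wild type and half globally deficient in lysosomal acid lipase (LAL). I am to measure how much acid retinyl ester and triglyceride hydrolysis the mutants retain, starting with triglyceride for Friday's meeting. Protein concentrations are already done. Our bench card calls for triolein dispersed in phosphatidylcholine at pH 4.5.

Would that substrate let LAL work properly? It lacks the negatively charged lipids LAL needs, so other acid lipases could keep my mutants near 100% of control. I'll use 45 µM phosphatidylcholine and phosphatidylinositol, mixed 3:1 by moles, with 300 µM triolein and 17 µM bis(monoacylglycero)phosphate. Whatever 20 µM Lalistat 2 removes relative to vehicle will count as LAL. The card's version suits the remaining lipases. Since complete masking is only thinly documented, I'll run both versions side by side and see whether charge widens the genotype gap.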